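Changing two bases in a bacterial small RNA can break its pairing with two separate sites on a messenger. Researchers who make a matching change at just one site may see no recovery of regulation, and dismiss a real interaction, because they have overlooked half of the damage.

Similarly, mopping up calcium with a chelator stops Clostridioides difficile spores from germinating, so the calcium signal looks essential. Yet spores can germinate with none added. The chelator probably also removes traces needed for a separate, supporting job.

In both cases an intervention hits two things, and the result is read as though it hit one.

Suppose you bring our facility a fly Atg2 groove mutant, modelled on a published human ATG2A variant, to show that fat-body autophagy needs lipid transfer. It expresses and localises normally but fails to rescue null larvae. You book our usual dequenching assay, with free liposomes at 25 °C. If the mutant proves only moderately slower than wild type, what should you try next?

Your substitution corresponds to the base change or chelator, and membrane tethering to the overlooked second casualty. Poor tethering could explain both the slower assay and the failed rescue, so you could overrate transfer, whereas the RNA error hides a real effect.

Published transfer-deficient ATG2A mutants can also be tethering-defective, which expression and localisation don't exclude. The evidence is thin, and for flies this is a suspicion. Ask us next for a bead assay, titrating both proteins beside a no-protein control. We measure fluorescent liposome capture, then dequenching relative to bound donor membrane, keeping lipids and vesicle sizes matched. Attribute the failed rescue to transfer only if capture is normal and transfer is deficient.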